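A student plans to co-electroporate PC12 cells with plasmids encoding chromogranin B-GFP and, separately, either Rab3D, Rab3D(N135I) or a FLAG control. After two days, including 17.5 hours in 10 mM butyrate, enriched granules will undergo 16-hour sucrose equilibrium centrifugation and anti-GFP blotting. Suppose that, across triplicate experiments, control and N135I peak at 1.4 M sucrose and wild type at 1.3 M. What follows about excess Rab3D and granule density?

The blot only sees granules from cells making chromogranin B-GFP, so I first wonder whether those cells also make the Rab3D construct. If many did not, their normal granules would dilute any shift. But plasmids mixed in one electroporation tend to enter the same permeabilised cells, and butyrate should boost expression from both. More decisively, dilution would pull the wild-type profile towards the control, so it cannot create a peak at 1.3 M. At worst, I would be underestimating the effect. It could hide a small effect of N135I, but hiding one as large as the wild type's would require much poorer coexpression of the mutant.

Next I ask whether the difference really reflects density. Going from 1.4 to 1.3 M sucrose means going from roughly 1.18 to 1.17 g/mL. That is small, but resolvable in fractions of measured sucrose concentration, and it recurs across three experiments. Sixteen hours should bring granules close to equilibrium, so a difference in sedimentation speed is an unlikely explanation. Butyrate, the GFP cargo and osmotic water loss in sucrose are common to all three conditions.

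I also consider whether the lighter signal could be marker stranded in Golgi or endoplasmic reticulum. That would have to dominate the signal to move the peak, which seems unlikely after granule enrichment, and Golgi membranes would generally band lighter still.

I would conclude that excess wild-type Rab3D modestly lowers the buoyant density of chromogranin B-GFP granules, by roughly 0.01 g/mL, while N135I causes no detectable shift. Provided the mutant is comparably expressed, this suggests that the effect needs normal nucleotide binding. It is consistent with altered granule maturation, although the gradient does not identify the step affected or show that endogenous Rab3D normally sets density.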